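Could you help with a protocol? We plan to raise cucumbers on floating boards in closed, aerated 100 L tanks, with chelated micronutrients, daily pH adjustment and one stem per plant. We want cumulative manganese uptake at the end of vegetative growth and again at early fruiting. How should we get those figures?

Be careful about giving a bulk quantity the name of one contributor, since all the others then swell the estimate. Seaweed chemists meet this when they weigh a calcium precipitate as "alginate", although it also contains other material.

Your bulk quantity would be manganese gone from the tank, and it could exaggerate the crop's appetite. Across hydroponic systems, none to over half goes unrecovered in plants, for reasons still unsettled. Chelate, pH 5.8 and balanced budgets for other nutrients are no guarantee. In floating cucumbers the gap can widen at fruiting, mimicking extra demand.

Harvest whole plants at both stages. Dry, weigh and analyse young leaves, mature leaves, stems, fruit and roots, and total mass times concentration. Credit the roots only with what you measure in them. If either harvest is impossible, give depletion as that stage's upper limit, without any fixed correction.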